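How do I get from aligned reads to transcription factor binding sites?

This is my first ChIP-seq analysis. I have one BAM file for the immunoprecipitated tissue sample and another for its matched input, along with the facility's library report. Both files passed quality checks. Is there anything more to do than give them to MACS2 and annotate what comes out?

Yes, run it without the input too. MACS2 takes local background from whatever control you provide, and an input that underestimates it can inflate your list severalfold with noise.

Keep both runs otherwise identical, with `--nomodel --extsize` set to your measured insert size. Then isolate the peaks found only with input. If they rise clearly above nearby ChIP coverage and are enriched for the motif, keep the input. Otherwise, use the no-control list, excluding obvious input pileups. How often inputs misbehave is not well established, so check yours before choosing.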